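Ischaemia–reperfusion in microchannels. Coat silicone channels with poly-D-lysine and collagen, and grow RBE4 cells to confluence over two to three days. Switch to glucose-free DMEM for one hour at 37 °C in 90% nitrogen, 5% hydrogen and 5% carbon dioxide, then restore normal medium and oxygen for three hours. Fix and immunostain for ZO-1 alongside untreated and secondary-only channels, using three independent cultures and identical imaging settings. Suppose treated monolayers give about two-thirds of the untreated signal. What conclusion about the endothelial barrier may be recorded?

Let's imagine we record junction damage and turn out to be wrong, with both controls looking fine. What could they have missed?

We might have killed the cells. Losing a third of the monolayer would give this signal with no change in the survivors. But endothelial cells tolerate brief deprivation fairly well, and one hour followed by three hours of recovery is a mild insult for an immortalised line. Silicone also releases stored oxygen, making the effective hypoxia shorter still. Death on that scale is unlikely, and we would see bare patches or rounded cells in the images we already have.

Going back a step, could the medium changes have done it? Flushing a microchannel applies shear, which untreated channels may escape. However, gentle exchanges over cells attached to poly-D-lysine and collagen are unlikely to remove a third of their ZO-1 signal. Giving the controls matching exchanges would cover that easily.

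Finally, we could overread the stain. ZO-1 fluorescence reflects the amount, distribution and accessibility of one junctional protein, so we cannot convert it into leakiness, particularly in RBE4 cells, whose barrier is modest to begin with.

We can record that oxygen and glucose deprivation followed by reoxygenation reduced ZO-1 immunostaining by about a third, consistent with disruption of tight junctions in a largely surviving monolayer. Thinner or broken staining at cell borders would reinforce that reading. Any statement about how much permeability increased would need a tracer or electrical resistance measurement.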